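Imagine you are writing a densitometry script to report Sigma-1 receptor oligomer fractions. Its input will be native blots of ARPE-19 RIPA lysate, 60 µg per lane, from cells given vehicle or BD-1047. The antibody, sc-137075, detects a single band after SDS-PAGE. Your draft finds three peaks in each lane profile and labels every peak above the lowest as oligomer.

**1. What will the draft get wrong?**

It will report too much oligomer. With this lysate, load and antibody, the highest peak is essentially non-specific and remains about as intense in receptor knockout cells. Specificity after SDS-PAGE does not establish specificity on a native gel.

**2. What input should decide which peaks count?**

Give the script an unsaturated image of wild-type and knockout lysates, each with and without BD-1047, equally loaded on one native gel. It should accept peaks that disappear in the knockout and reject those that stay unchanged. A peak that merely shrinks should be flagged as mixed, calling for less lysate or another antibody. Height on the gel is no substitute for this rule, since true oligomers can be very large.

**3. What should it calculate if no knockout is available?**

It should mark the assignments as provisional and use the drug response. BD-1047 drains the lower peak, P, and builds up the middle peak, O. For each lane, return O/(O + P) for oligomers and P/(O + P) for protomers, omitting the highest peak from both.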